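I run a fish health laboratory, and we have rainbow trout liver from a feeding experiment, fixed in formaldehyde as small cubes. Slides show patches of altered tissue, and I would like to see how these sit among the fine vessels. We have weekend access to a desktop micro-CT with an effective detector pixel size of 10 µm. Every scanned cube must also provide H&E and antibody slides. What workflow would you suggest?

Spend your first weekend on unstained paraffin. Cut a narrow core from a spare cube, give it a long scan, and reconstruct with drift correction and phase retrieval. Then section that core and compare the images. Wax can yield cellular detail, but what works in one laboratory may fail in another, and liver can be especially hard. If you see what you need, stay with it.

Avoid embedding everything beforehand. Protein is only about 0.45 g/cm³ denser than wax, which may be too little for your scanner however small the voxels. If the pilot is inadequate, freeze-dry the tissue, raising that gap to around 1.35 against air.

1. Work out acid strength, durations and exposure on surplus cubes, and make sure your freeze-dryer can handle ethanol.
2. Record each cube's dimensions, and send adjacent tissue through normal histology.
3. Acidify the fixed cube with acetic acid. Skip eosin, which is unnecessary and can hinder later analyses.
4. Wash with phosphate-buffered saline, then desalt in ultrapure water.
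5. Dehydrate with ethanol, snap-freeze, and lyophilise until the weight stops changing.
6. Measure again, then immobilise the cube in a dry, capped, thin-walled tube. Keep adhesive and wax out of the tissue.
7. Scan it dry. Your voxel size is 10 µm × R1/(R1 + R2). A source-to-sample distance R1 of 10 mm and a sample-to-detector distance R2 of 90 mm give 1 µm. You want several voxels spanning each sinusoid.
8. Try tracing sinusoids through the stack, watching for cracks and ice damage.
9. Rehydrate, embed in paraffin, and cut sections for H&E and immunostaining. Locate your patches in the volume using vessels, allowing for distortion from embedding.

Expect cubes to end up as small as 30% of their starting volume, about two-thirds along each edge, with their organisation mostly intact. Support for this is slight and comes from human liver, so test trout morphology and every antibody against your controls.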